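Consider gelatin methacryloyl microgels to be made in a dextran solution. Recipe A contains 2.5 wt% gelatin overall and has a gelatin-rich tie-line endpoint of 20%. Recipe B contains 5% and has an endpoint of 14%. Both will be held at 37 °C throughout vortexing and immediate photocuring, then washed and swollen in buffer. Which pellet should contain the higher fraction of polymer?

Premature setting of the gelatin on cooling can be dismissed, since the mixtures stay warm. Less secure is the use of an equilibrium diagram for droplets hardened seconds after shearing. Strong mixing may draw two phases towards their common average, and prompt cross-linking denies them time to recover.

The endpoints favour A, but the averages favour B, so the diagram could rank these pellets backwards. Vortexed, immediately cured PEG-dextran mixtures give pellet polymer contents that follow overall PEG roughly linearly, probably because of such blending. That is grounds for suspecting B, although gelatin may separate and swell differently.

To settle it, add a third recipe with 5% gelatin on A's tie-line. Cure all three after the same minimal delay, pack the washed pellets identically, and measure their polymer fractions. If the new pellet resembles A, the endpoint is the better guide. If it resembles B, design by overall gelatin concentration, calibrating over at least a twofold range with a line that includes an intercept.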